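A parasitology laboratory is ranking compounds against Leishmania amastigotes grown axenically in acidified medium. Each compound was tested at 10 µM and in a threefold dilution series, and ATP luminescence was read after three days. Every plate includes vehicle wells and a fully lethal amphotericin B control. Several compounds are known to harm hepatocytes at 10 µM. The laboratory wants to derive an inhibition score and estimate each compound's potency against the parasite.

Start by asking what must happen for the signal to fall. In hypnozoite imaging, a damaged parasite remains countable until cleared, apparently by a healthy hepatocyte. Host toxicity can then make counts rebound, so toxic wells need retesting at lower doses. These amastigotes are axenic, meaning that no host cells are present, and their ATP decays when they die. No host clearance step enters the measurement, so the standard analysis holds.

Write the signal as S = B + kL, where B is background, L is the number of living parasites and k is the light per parasite. Vehicle gives V = B + kL₀, and the lethal control gives P = B. Subtraction yields 100 × (V − S)/(V − P) = 100 × (1 − L/L₀), the percent inhibition.

Fit a sigmoid across all concentrations and report the EC50. Read a full signal at 10 µM as inactivity under these conditions, without scheduling extra dilutions. The known hepatocyte toxicity matters later, when judging selectivity, but it gives no reason to exclude points here.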